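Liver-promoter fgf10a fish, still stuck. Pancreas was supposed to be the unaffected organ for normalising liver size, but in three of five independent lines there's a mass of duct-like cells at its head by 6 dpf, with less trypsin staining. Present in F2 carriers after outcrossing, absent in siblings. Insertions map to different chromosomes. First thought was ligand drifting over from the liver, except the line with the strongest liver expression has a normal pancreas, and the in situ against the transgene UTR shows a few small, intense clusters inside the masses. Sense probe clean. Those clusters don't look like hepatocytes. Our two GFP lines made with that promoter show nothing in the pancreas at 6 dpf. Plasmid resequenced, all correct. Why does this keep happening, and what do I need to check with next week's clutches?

Most likely the promoter is briefly active in early progenitors that contribute to the pancreas, and Fgf10a holds them in a duct-like state that keeps it on. Liver and ventral pancreas arise from neighbouring, partly shared endoderm, where Fgf10 restrains differentiation. GFP-expressing cells would mature and go dark by 6 dpf, while Fgf10a-expressing cells would persist and expand their neighbours. That fits the intense clusters, reduced trypsin and lack of correlation with liver expression.

The alternatives are displaced liver or extrahepatic duct progenitors, or a regulatory element within the fgf10a insert. With next week's clutches:

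1. Fix carriers, siblings and both GFP lines at about 30, 36, 48, 72 and 96 hpf, aiming for 20 each. Include the strong liver line, and genotype after scoring.
2. Probe for the transgene UTR and gfp RNA alongside pdx1 or ptf1a. Early pancreatic gfp that fades, while the fgf10a transgene persists, supports my best bet. Cells spreading from the liver suggest displacement. Pancreatic expression only ever seen with fgf10a raises suspicion of the insert.
3. Cross an affected line to a GFP line. GFP in the clusters would show that the promoter itself is active there. Costain with 2F11 for ducts, and check fabp10a to exclude hepatocytes.
4. Try SU5402 at around 5 to 10 µM from 3 to 5 dpf, with DMSO controls and a small toxicity pilot. Losing transgene signal in the clusters while the liver retains it would support feedback, provided the cells survive.

If the early reporter is blank, promoter-Cre lineage tracing is more sensitive. For liver-restricted expression, use a hepatocyte CreER with a liver-promoter lox-stop-lox fgf10a, induced after about 3 dpf. That addresses both early leak and displacement, while an insert effect would call for recoding the cDNA.

Stop normalising to pancreas now, and use standard length with sibling controls. Your strong liver line may carry the project if sections confirm its pancreas is clean, ideally backed by the other unaffected line.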